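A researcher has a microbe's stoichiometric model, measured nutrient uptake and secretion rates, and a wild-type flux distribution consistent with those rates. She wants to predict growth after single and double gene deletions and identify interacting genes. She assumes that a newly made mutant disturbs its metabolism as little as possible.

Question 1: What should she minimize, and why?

She should minimize the total absolute change in metabolite turnover, the rate at which each metabolite is produced. The tempting alternative, summing absolute or squared flux changes, depends on arbitrary notation. For example, A → B at flux 10 describes the same conversion as 5A → 5B at flux 2. Stopping it costs either 10 or 2 in absolute distance, and either 100 or 4 when squared. Equivalent models can thus favor different detours and disagree about survival. In both versions, however, B is produced at rate 10.

Question 2: How does she carry out the calculation?

She first splits every reversible reaction into two nonnegative directions, in the matrix S and in the reference w. She defines tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for all intracellular metabolites, keeping the cofactors.

Next she minimizes Σₘ(pₘ + nₘ), where the nonnegative deviations satisfy tₘ(v) − pₘ + nₘ = tₘ(w). She also enforces Sv = 0, the flux bounds and zero flux in disabled reactions.

Because several flux patterns may share those turnovers, she fixes the optimum and minimizes Σ|vᵢ − wᵢ|/|wᵢ| over reactions with nonzero reference flux. This serves only as a tiebreaker, since it overlooks newly used routes. The biomass flux is her growth prediction.

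Question 3: What should she check before trusting it?

She should multiply several internal reactions by constants, divide their bounds and reference fluxes accordingly, and confirm that growth and distance hold steady. She should look for simultaneous opposing fluxes, excluding them with binary variables if needed, and find the lowest and highest growth at the optimal distance.

Exchange rates seldom fix internal fluxes, so she should try equally well-fitting references and add carbon-13 constraints if possible. A sizable minority of predictions may change.

Finally, support for biological accuracy is narrow. She should also run growth-maximizing flux balance analysis, which may find fewer interactions with greater precision, and test selected mutants. Both methods are likely to miss most interactions.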